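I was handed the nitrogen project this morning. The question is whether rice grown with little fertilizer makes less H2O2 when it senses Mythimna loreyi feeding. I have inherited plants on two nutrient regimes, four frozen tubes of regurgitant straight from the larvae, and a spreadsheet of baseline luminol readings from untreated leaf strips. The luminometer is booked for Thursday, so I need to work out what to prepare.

My readout is light, and the regurgitant will accompany each sample into the tube. That matters because it suppresses luminol emission even at 1:500, so both nutrient groups could look unresponsive. Heating probably won't cure that, and further dilution sacrifices the stimulus.

I'll therefore dialyze it overnight in 3.5 kDa tubing and check that a peroxide spike reads about as brightly in it as in water. Rested strips will get the retained material at 1:100, with readings at zero, one, three and five hours beside water controls. My answer will concern large elicitors only.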